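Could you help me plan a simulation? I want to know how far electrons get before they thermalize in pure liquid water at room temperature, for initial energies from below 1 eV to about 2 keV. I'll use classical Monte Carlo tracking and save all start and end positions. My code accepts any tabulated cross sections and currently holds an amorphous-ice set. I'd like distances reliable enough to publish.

Each distance you save will be the net result of many random flights, with elastic collisions turning the electron while inelastic ones drain its energy. Ice tables give longer elastic flights than liquid ones, for unknown reasons, and with isotropic scattering they overshoot radiolysis distances, particularly below 20 eV. Forcing a match takes about twentyfold scaling and leaves the energy extremes poorly reproduced. I would proceed as follows.

1. Install liquid-derived elastic mean free paths and their companion angular distributions. This is the main change. Obtain cross sections from σ = 1/(nλ), taking n as 33.4 molecules per nm³. Lacking angles, the next best choice is isotropic scattering with the liquid momentum-transfer cross section.

2. Retain your ice inelastic data. Below the tables, it is workable to let elastic values climb toward zero energy and vibrational values peak near 1 eV, a position tuned to photoinjection.

3. Make transient anion capture switchable. It is an assumption in the liquid, but it shortens simulated distances at 5–15 eV, so an excess there can't be pinned on elastic data alone. One setting, fitted to radiolysis, uses gas-phase dissociative attachment divided by 7, plus autodetachment with an assumed ejection length of 1.0 nm (standard deviation 0.2 nm).

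4. Run both elastic sets with capture on and off, freezing everything else. Different labs get different results, so you need your own comparison.

5. Test against photoinjection distances below 2.5 eV and approximate continuous-slowing-down ranges above several hundred eV. At 8.0–14.1 eV, test electron–partner separations, including locally ejected electrons, against the model-inferred radiolysis root-mean-square radius of 6.9–8.3 nm. Expect partial agreement there.

6. Disclose tuned inputs. Matching their targets validates nothing, and they favour the dataset they were tuned with. Whether the ranking survives separate refitting is unsettled.

If neither set fits, inspect energy loss, capture and your definition of distance. If ice fits all three regimes, keep it and publish the sensitivity. If ice overshoots and liquid narrows the gap, publish the liquid-based distances.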